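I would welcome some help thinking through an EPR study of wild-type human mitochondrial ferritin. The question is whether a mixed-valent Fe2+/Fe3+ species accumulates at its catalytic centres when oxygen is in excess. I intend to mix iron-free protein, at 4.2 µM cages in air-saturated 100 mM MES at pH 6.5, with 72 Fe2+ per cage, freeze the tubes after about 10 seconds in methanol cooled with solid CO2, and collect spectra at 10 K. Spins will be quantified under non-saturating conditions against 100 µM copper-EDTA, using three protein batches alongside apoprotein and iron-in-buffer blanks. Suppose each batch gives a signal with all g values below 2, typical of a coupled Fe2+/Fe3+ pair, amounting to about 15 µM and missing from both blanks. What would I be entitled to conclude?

You could conclude that a protein-bound, mixed-valent Fe2+/Fe3+ species accumulates to a substantial level with oxygen in excess, most reasonably at the ferroxidase centres. With 24 centres per cage, you have about 101 µM centres, so 15 µM corresponds to roughly 15% of them, or three to four per cage, at the moment of freezing.

The condition most worth checking is whether the iron could exhaust the oxygen, since a mixed-valent pair stranded in an anaerobic tube would mean something different. You add about 300 µM Fe2+, and air-saturated buffer holds roughly 250 µM O2 at room temperature. Even complete oxidation at two irons per O2 would consume only about 150 µM, leaving around 100 µM without any resupply from the air. Oxygen therefore remains available throughout.

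A signal with all g values below 2 is characteristic of an antiferromagnetically coupled Fe2+/Fe3+ pair with a spin of one half, as found in non-haem diiron sites. Its absence from both blanks shows that it needs protein and added iron together. Non-saturating integration against copper-EDTA is an appropriate way to count those spins, and agreement across three batches argues against a peculiarity of one preparation.

Report it as about 15% occupancy after approximately 10 seconds plus the freezing time. Its lifetime and its place in the catalytic cycle are separate questions for a time course.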